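Cysteine-modifying reagents are meant to reveal whether altering one site on a transporter blocks binding. When that site faces the cell's interior, too little reagent may cross the membrane, and a complete block looks partial until enough detergent is added.

Similarly, radicals that boost magnetic resonance signals can do nothing when merely stirred with fungal mycelium, probably because they cannot work their way among the compact wall polymers. In both cases, plenty of reagent outside says little about how much arrives.

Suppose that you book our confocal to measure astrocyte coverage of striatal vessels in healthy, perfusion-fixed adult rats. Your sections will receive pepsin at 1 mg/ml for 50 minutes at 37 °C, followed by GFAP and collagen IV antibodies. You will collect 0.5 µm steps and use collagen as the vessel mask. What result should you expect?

Your reference stain has its target behind another structure, and screened targets tend to read weakly however generous the dose. Here astrocyte endfeet may obstruct the antibody as the membrane obstructs the cysteine reagent, although this has not been tested.

Expect coverage to read too low, by an unknown amount. Even in healthy rats, and with this retrieval, the most GFAP-rich segments often show little or no collagen IV, so the mask omits them. Please don't report the gaps as missing basement membrane.

No opening treatment is known to fix this as detergent fixes the transporter assay. We recommend an independent vessel label, chosen before you perfuse. A cold-perfused fluorescent dextran–acrylamide cast is promising in mice, where tomato lectin can leave vessels unmarked and fluorescent gelatin can lower GFAP-positive area. Bring us pilot rat sections and conventionally fixed controls, so that we can confirm unbroken labelling and normal GFAP before you make masks from that channel.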